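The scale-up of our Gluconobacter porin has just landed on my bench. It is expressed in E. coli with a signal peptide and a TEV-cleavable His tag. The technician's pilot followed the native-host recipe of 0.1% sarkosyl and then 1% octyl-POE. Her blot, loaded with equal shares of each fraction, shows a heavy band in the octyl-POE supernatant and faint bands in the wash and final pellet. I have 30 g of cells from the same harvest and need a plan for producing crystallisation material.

A blot like this comes from dividing the membranes twice. Sarkosyl dissolves mainly the inner membrane, and the second detergent releases proteins from the outer membrane that remains. Because equal shares were loaded, the bands tell me roughly where the porin went.

The route can go wrong with foreign porins in E. coli, where sarkosyl sometimes leaves the target resistant to the next detergent. The sign would be a heavy band in the final pellet, and I would then try untreated total membranes before suspecting misfolding. Our heavy band is in the octyl-POE supernatant. The protein is being recovered, so I will keep the established procedure and the cleanup it provides.

1. I will lyse the cells with EDTA-free protease inhibitors, clear the debris and collect the membranes by ultracentrifugation.
2. I will wash them with 0.1% sarkosyl and pellet them again, matching the pilot's times, temperatures and ratio of detergent to membrane.
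3. I will extract with 1% octyl-POE, spin at 100,000 × g for an hour and take the supernatant, saving a little of every fraction.
4. I will bind the extract to nickel resin, wash at 30 mM imidazole and elute at 250 mM, keeping detergent present throughout.
5. Once an aliquot confirms that His-tagged TEV cuts in this buffer, I will digest the rest overnight while dialysing to 10 mM imidazole. Another nickel pass will leave the cleaved porin in the flow-through.
6. I will run gel filtration in 0.45% (w/v) C8E4 and pool the peak corresponding to the expected oligomer.
7. I will check purity and folding on a gel with boiled and unheated samples, then concentrate the protein for trays.

Nothing in the pilot calls for a new extraction screen, so I can book the ultracentrifuge and begin.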